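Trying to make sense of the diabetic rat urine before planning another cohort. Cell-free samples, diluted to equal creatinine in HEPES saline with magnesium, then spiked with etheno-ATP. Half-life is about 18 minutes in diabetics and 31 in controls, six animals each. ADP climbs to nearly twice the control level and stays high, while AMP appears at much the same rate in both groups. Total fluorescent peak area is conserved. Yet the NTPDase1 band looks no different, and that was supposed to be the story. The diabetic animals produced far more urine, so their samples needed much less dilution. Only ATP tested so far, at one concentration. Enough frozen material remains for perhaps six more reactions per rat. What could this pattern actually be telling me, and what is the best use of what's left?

My best bet is extra ATP-preferring activity, such as NTPDase2 or 3. NTPDase1 releases little ADP, so its unchanged band fits. Similar AMP production despite doubled ADP also suggests that the second step is saturated or inhibited, though AMP can come directly from ATP.

First exclude a urine effect, because matching creatinine doesn't match pH, calcium or glucose. Glucose plus any hexokinase could also generate ADP. With magnesium present, very low free calcium may speed soluble ATP breakdown while stalling ADP breakdown. That doesn't hold everywhere, and diabetic urine usually carries more calcium, so check it.

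Buffer-exchange four reactions' worth per rat on 10 kDa filters into HEPES saline with 1.8 mM calcium and 1.2 mM magnesium, keeping the original creatinine equivalents. At your existing substrate concentration, run these six:

- Repeat etheno-ATP with untreated urine to check that the difference survived storage.
- Test etheno-ATP with exchanged urine. A persisting difference implicates enzymes, while its loss implicates small solutes.
- Test etheno-ADP with both preparations (two reactions). Equal, measurable rates between groups support ATP-selective activity, while slow diabetic rates rescued by exchange indicate inhibition or calcium shortage.
- If the ATP difference persists, add 100 µM POM-1 to exchanged urine. Inhibition supports an NTPDase without identifying which. If the difference disappears, add back glucose instead.
- Keep one for a repeat or an NTPDase2/3 blot. If exchange erased the difference, use it for etheno-ATP with 5 mM EGTA. Faster ATP loss with more ADP would support a calcium effect.

Run the first two before committing the rest, and compare initial rates. For the next cohort, collect timed urine and report activity excreted per hour, since diabetes can change creatinine excretion.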